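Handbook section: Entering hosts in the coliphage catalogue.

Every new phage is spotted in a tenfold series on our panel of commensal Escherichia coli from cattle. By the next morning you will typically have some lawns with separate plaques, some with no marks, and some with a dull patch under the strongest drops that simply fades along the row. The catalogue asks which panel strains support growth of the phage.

1. Record "plaques", "zone only" or "no effect". Leave host status undetermined for zone-only strains, because entering "non-host" would discard any that produce phage too slowly in agar to show plaques.
2. Infect an exponential broth culture of every zone-only strain at about 0.1 phage per cell, and take a starting titre. This is the deciding test, and the small dose limits lysis from without while making progeny noticeable.
3. Include phage in sterile medium to track stability, phage with its propagation strain to confirm activity, and uninfected bacteria to expose resident phages.
4. Shake for 24 hours at 37 °C, remove cells, and titrate on the propagation strain, since plaques can form there.
5. Work out log10(final titre / starting titre) for duplicates in at least two independent runs. Counts are noisy, so require a repeatable increase beyond titration error and any sterile-medium change. Rerun marginal cases.
6. Catalogue positives as hosts "amplified in broth without forming plaques". Mark the rest "no amplification detected under these conditions", because a patch alone does not prove infection.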